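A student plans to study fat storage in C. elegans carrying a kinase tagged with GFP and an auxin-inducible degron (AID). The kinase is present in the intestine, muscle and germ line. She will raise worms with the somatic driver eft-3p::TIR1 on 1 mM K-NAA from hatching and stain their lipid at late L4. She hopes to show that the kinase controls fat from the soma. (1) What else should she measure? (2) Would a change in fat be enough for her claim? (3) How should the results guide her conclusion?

(1) She should image the kinase in germ cells, with and without auxin, at her own dose, duration and stage, and confirm its loss from the soma. She also needs tagged worms lacking TIR1, because the driver can partly deplete a target without auxin. Worms carrying the driver but no GFP tag give the background to subtract.

(2) No. During prolonged auxin treatment, eft-3p::TIR1 can remove a tagged protein almost completely from the germ line too, so altered fat could reflect loss in either place. Weak germline expression of TIR1 is the likely reason, though an indirect effect of somatic depletion is possible. Results differ between labs, and her kinase needs its own check.

(3) If the germline signal is preserved, she keeps the driver and reports the measurement. If it is too faint to judge, she compares germline sun-1p::TIR1 with a single-tissue driver under the same exposure. If it falls, she tests for a germline role and claims somatic action only once another driver or a shorter exposure changes fat while measurably sparing germ cells.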